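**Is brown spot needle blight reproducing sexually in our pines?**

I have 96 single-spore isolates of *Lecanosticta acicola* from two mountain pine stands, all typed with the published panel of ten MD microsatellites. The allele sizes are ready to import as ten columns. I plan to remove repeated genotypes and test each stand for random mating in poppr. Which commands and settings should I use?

**Best answer**

First reduce those ten columns to eight. In the reference assembly, MD11 lies inside MD1, and MD6 overlaps MD10 by 66 nucleotides. Each pair is inherited together but shuffled separately by the test, which raises r̄d even under random mating. The formula implies an excess of up to roughly 0.04 for equally variable markers. Clone correction will not remove it.

1. Keep either MD1 or MD11, either MD6 or MD10, and the other six. Choose by scoring reliability, then completeness, then diversity.
2. Redefine multilocus genotypes from those eight, and check that `genotype_curve` levels off.
3. Apply `clonecorrect` within each stand.
4. Run `ia(x, sample = 999)` on each stand's full and corrected data, giving priority to the corrected result.
5. Swap in the omitted partners and repeat. Your conclusion should hold.

The overlaps come from one assembly, and the inflation is calculated rather than measured, so check your own data with a ten-marker run too. Significance that appears only with both partners included points to redundancy. If association survives pruning, consider mixed lineages before claiming clonality.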